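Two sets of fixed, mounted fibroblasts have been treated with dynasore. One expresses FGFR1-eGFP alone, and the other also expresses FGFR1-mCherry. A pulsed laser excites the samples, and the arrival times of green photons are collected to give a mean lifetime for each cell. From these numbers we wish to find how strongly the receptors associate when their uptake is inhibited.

Ordinarily E = 1 − τDA/τD, but this assumes only eGFP emits. Dynasore fluoresces too, and can persist into the mountant.

With N donor photons and B drug photons, averaging arrival times gives

τ ≈ (1 − f)τcell + fτdrug, where f = B/(N + B).

As B dominates, τ slides from about 2 ns towards the drug's subnanosecond value without any transfer. Because N depends on expression and quenching, f differs between sets and does not cancel.

B is poorly characterised across protocols, so measure it first in treated versus vehicle untransfected cells. Then check acceptor anisotropy, which transfer lowers and immobilised dye raises.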